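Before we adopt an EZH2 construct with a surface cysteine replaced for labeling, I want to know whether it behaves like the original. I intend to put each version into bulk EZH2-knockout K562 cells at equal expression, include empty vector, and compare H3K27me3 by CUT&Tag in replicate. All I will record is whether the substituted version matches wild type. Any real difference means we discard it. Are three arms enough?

Would I need a catalytically dead rescue too? I would if I were assigning percent activity, because in this system empty vector retains more H3K27me3 than the dead rescue, and weak variants can be scored too low.

But I'm only asking whether two constructs give the same signal. Any baseline I subtract from both cancels out of their difference, so the zero cannot change my answer. Empty vector will simply show that rescue worked. I'll keep the three arms and compare the substituted construct directly with wild type.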